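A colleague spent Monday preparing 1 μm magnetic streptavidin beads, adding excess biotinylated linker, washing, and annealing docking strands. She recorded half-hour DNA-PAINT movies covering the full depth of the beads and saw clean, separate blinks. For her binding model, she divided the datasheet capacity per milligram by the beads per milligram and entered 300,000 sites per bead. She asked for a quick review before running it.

Blinks arise only where imagers can reach docking strands, and on such beads that may mean hundreds of sites, about a thousandth of the datasheet figure. Evidence for this gap comes from one product, so she should measure hers. She should merge consecutive localizations into events and count them over each whole bead. She should then simulate different site numbers with her concentration, duration and rate constants, and select the number matching each count. It should approximate events/(k_on × c × t). Those counts belong in her model, with the same assumed on-rate.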